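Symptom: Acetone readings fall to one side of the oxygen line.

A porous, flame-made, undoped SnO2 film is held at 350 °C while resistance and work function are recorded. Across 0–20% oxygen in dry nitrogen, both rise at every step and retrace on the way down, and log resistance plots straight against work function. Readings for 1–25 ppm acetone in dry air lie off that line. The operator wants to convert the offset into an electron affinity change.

Fit the oxygen line and use it as the band-bending reference in the normal way. Its gradient on a plot of ln R against φ equals 1/(m_ref·kT), where kT is about 54 meV.

Such a reference becomes unusable when the oxygen relation is non-monotonic. That can happen on flame-made, undoped γ-WO3, perhaps through adsorption of intact molecules, and the analyte's own slope is then more informative. This SnO2 film has already given a reversible, log-linear oxygen response, so that concern does not apply.

For each acetone level, take Δφ and R/R_air relative to the dry-air baseline. Calculate the band-bending part as qΔVs = m_ref·kT·ln(R/R_air), and subtract it to obtain Δχ = Δφ − qΔVs. Use the fitted m_ref rather than rounding it to one, since any slope error passes directly into the answer.

Report the offsets as affinity changes, under the standard condition that the bulk Fermi position stays fixed. Attach uncertainties from the fit and the probe noise, and describe any offset smaller than those as unresolved.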